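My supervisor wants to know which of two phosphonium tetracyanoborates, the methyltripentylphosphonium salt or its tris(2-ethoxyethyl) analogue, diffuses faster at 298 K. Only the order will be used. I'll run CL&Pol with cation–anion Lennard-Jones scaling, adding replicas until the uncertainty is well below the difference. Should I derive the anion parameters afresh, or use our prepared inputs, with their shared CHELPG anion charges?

Noise is the standard objection to a ranking, but the replicas take care of it. What catches my eye is an outside fit for inside atoms, used in a model that polarizes. Weakly determined values can have outsized effects when other sites respond to them.

Probably through that route, CHELPG makes these anions aggregate and cuts diffusion some four- to sevenfold. I should expect that in both boxes, and for real coefficients I'd need dipole-corrected Hirshfeld (ADCH) charges with the same restricted scaling. To spoil this answer, though, the error would have to reverse the order, and the trend between these two cations is known to survive it.

I'll therefore use the prepared inputs as they are. I'll run both liquids under identical conditions and report which is faster, without offering the coefficients as predictions.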